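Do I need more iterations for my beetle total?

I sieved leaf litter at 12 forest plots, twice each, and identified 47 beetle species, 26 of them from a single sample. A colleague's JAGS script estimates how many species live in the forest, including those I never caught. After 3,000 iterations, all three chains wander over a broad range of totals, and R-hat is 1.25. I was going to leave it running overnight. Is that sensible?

Run it longer, then recheck R-hat and the traces. Extra iterations may fail when a survey has missed almost nothing, because the inclusion indicators of a data-augmented JAGS model with a Beta(0.001, 1) inclusion prior can then barely move. But over half your species turned up only once, so you probably missed plenty, and your chains are already moving. Expect the estimate to remain wide, and possibly too high, after convergence. Treat it as evidence of overlooked beetles, without relying on the exact count.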